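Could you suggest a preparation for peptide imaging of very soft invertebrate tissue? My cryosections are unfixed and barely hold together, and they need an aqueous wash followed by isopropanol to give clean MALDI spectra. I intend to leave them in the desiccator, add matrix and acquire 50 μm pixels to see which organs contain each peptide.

Replace the desiccator with a critical point dryer. Evaporation, including under nitrogen, can split such tissue badly enough to matter at 50 μm, probably through capillary stress. Keep the washed sections submerged in isopropanol, exchange it completely for liquid CO₂, and hold above 1200 psi and 31 °C for 4 min. Release the pressure slowly while warm, so no liquid surface crosses the tissue. Peptides should remain detectable and in place. The evidence is limited, so compare cracking and peptide maps against a neighboring section dried your usual way.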